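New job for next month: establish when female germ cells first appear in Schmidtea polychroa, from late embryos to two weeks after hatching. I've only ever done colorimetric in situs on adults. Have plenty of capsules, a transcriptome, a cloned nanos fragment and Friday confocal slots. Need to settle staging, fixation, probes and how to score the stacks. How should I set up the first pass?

I'd run whole-mount nanos and piwi-1 double FISH on a coarse time course, then sample daily around the onset.

- Date capsules and keep them at 20 °C. Take ten animals each at embryonic stages 7 and 8 and days 0, 3, 7, 10 and 14 after hatching, mixing capsules.
- Treat hatchlings with 5% NAC for 5 minutes, fix in 4% formaldehyde for 20, and bleach in formamide/peroxide. For dissected embryos, skip NAC and pilot longer fixation.
- Clone piwi-1 now. In S. mediterranea hatchlings, many ventral nanos cells lack it and are probably somatic. If your species is similar, nanos alone could date the onset too early.
- Develop DIG and fluorescein probes sequentially with tyramide, including adult and sense controls. Since nanos marks both sexes, try a foxL homolog for ovarian support cells.
- Image both surfaces at 1 µm steps. Blind, count DAPI nuclei ringed by both signals, scoring ventral cells behind the brain as presumptive female. Tally nanos-only cells separately.

Spend your first Friday on adults, where you know the pattern.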